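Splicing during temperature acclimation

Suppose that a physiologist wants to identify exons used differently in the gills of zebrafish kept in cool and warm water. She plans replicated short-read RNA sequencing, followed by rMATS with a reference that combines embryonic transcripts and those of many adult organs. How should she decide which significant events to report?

She must establish that the reported structures are present in gill RNA. An annotation containing unexpressed isoforms can substantially lengthen the significant list from rMATS without any change in the reads. The additions include both real events and absent structures, so neither accepting nor rejecting them all is satisfactory. False calls persist at stringent P values.

Whether this matters much in a particular organ has to be judged from the samples. She should prepare a second annotation limited to isoforms expressed at either temperature, run both on identical alignments, and match events by coordinates. She then examines about 20 significant calls unique to the full reference, seeking split reads across every defining junction. A cassette exon requires evidence for its upstream junction, its downstream junction and the junction that skips it.

EventPointer BAM offers an alternative. It runs roughly 30 times longer, but its call counts are stable under surplus annotation and it then makes fewer false calls. She should adopt it if many inspected calls lack support, and retain rMATS with the full reference if the additions are rare or well supported.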